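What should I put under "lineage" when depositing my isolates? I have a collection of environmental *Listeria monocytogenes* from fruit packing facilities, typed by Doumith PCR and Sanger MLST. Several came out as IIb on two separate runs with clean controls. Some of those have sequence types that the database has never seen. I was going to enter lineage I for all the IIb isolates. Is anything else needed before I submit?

Your combination of previously unseen sequence types and fruit facilities deserves a second look. Lineage III is often thought rare, but it can form a substantial share of packinghouse isolates, and some of its members carry ORF2819, the gene behind the IIb call. The Doumith assay cannot rule out lineage III or IV. Your repeats and controls do not help with this, because the band is real whichever lineage produced it. Entering I throughout could thus hide lineage III isolates.

I would work through the collection as follows.

1. Set aside established STs of known lineage. You can submit those without further analysis.

2. Compare each new profile with the known ones. If six of its seven alleles match a member of an established clonal complex, it joins that complex and normally has the same lineage. If it differs from everything at two or more loci, it is a singleton and needs a tree.

3. Label the IIb singletons "PCR serogroup IIb, novel ST, lineage unconfirmed (I or III possible)" while you work.

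4. Concatenate their seven sequences in a consistent order, align them with the same loci from reference strains, and run neighbor joining. Include references from all four lineages, since an isolate cannot cluster with a group you have left out. If you get genomes, core-genome MLST allele differences are the better input.

5. Give each isolate the lineage of the references it clearly falls among. If branch support is low, or individual loci point different ways, have its genome sequenced before deciding.

6. Compare the answer with your PCR. In a conflict, submit the lineage from the tree and list IIb only as the PCR pattern. Don't infer serotype 1/2b from it.

Yours may all prove to be lineage I, as most IIb isolates are. Evidence on how often the mismatch occurs is thin, but you already have the sequences needed to check your own collection.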